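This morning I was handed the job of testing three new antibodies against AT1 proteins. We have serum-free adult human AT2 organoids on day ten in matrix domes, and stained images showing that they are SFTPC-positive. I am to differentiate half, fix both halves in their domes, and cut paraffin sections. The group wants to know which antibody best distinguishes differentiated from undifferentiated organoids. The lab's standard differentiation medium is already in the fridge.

Our standard medium omits Wnt activators and growth factors and contains a LATS inhibitor. I know that combination can leave adult organoids small, vacuolated and very difficult to dissociate without damage. That matters when someone needs living single cells. For such a job I would add the inhibitor to complete expansion medium, which still induces AGER, and accept a mixed, largely transitional culture and up to thirty minutes of monitored digestion.

These organoids, though, will be fixed where they grow. No cell has to survive an enzyme or a pipette. What I need is the clearest contrast between positive and negative material, and withdrawal provides strong AT1 markers with loss of SFTPC staining. Leftover AT2 cells would only complicate the scoring.

I will therefore use the standard medium on half the domes and keep the rest in expansion medium. I will fix and section them together, stain neighboring sections with each candidate and our established AGER antibody, and include a secondary-only control. Then I will rank the candidates at matched exposure settings.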